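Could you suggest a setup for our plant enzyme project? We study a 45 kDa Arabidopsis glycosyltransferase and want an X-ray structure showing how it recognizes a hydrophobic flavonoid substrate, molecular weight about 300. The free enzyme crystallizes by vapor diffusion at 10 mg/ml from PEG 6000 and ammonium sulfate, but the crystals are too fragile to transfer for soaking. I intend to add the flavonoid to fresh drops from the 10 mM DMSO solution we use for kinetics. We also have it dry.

A co-crystal structure generally needs far more ligand than a kinetic assay does, and that ligand has to stay available in a mostly aqueous drop. Your flavonoid will be close to 1 mM in PEG and sulfate, with too little DMSO left to help much. It may precipitate so heavily that no crystals form. I would build a second solvent into the plan from the start.

1. Prepare a vehicle of 25% Cremophor EL, 24.5% ethanol and 40% PEG 400, buffered with 5 mM Tris-HCl pH 8.0. For 1 ml, measure 250, 245 and 400 µl of those liquids respectively, then add 5 µl of 1 M Tris and 100 µl water. Cremophor is a surfactant, and its micelles are the likely reason that this mixture can outperform DMSO on dilution.
2. Take up the dry flavonoid at 10 mM. Use 100,000 divided by the molecular weight to get microliters per milligram, about 333 here.
3. To 1 µl enzyme mixed with 1 µl well solution, add 0.2 µl stock. Keep your established reservoir and temperature. Nominally this supplies nine ligands per enzyme molecule, though fewer may be free.
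4. Repeat alongside with your kinetics stock, and give both series enzyme-free and flavonoid-free controls. A deposit in the first kind indicates insoluble flavonoid. A deposit in the second suggests that the enzyme tolerates the solvent or well solution badly.
5. If the DMSO series precipitates heavily, move to the new vehicle before trying less substrate, as a smaller dose can leave sites vacant. If DMSO gives bound crystals, there is no reason to change.
6. Collect diffraction data and look for the flavonoid in an omit map, because your enzyme can crystallize without it.

This recipe comes from narrow experience in kinase work and may need adjusting for a plant enzyme. The paired drops will tell you whether it carries over.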